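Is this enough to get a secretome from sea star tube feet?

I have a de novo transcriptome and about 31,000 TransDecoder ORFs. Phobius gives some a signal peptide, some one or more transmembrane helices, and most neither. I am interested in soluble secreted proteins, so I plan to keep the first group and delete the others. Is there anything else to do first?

First take proteins with an N-terminal helix but no signal peptide, trim each to the nearest methionine upstream of that helix, and run Phobius again. TransDecoder sometimes starts too early, even in "complete" ORFs, and the extra residues can make a signal peptide look like a transmembrane segment. Your filter would delete those proteins.

Keep a trim only if a signal peptide appears. Pool these proteins with your positives before removing anything that still has a helix. The false-positive rate is unknown, so flag rescues and check that homologs start nearby.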